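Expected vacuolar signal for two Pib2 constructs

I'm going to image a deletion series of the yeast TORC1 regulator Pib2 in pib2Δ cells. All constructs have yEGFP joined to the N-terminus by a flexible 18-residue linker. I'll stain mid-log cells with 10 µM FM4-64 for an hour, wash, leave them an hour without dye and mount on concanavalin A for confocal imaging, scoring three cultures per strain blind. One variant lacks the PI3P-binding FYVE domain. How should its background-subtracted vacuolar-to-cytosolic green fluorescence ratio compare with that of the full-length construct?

Let's draw the vacuole as a ring, marked by FM4-64 after the chase. Its membrane carries PI3P, which Pib2 binds through its FYVE domain. Removing that domain should move green signal from the ring into the cytosol. Now suppose we got a misleading ratio despite clean staining and blind scoring. What would we have missed?

The tag could have disabled Pib2, since a protein can form a convincing ring without activating TORC1. But the yEGFP sits on a flexible linker at the largely disordered N-terminus, far in sequence from the FYVE domain and the C-terminal activating tail. Both constructs carry it, and we are measuring location. To overturn the comparison, the tag would have to abolish full-length targeting or supply a membrane anchor of its own. The first would be obvious in our reference images, and the second is implausible. Recovery from rapamycin would test function if we later wanted to make signalling claims.

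A less visible failure would be cleavage of the deletion construct, releasing free GFP that mimics lost targeting. Much of the fluorescence would have to come from that fragment. Removing a self-contained domain from an otherwise largely flexible protein gives us little reason to expect this, and an anti-GFP blot would reveal it.

Finally, FM4-64 is excited by the 488 nm laser and could add a false green rim. Its emission lies far to the red, though, so a normal GFP bandpass should admit very little.

We should expect a clearly lower vacuolar-to-cytosolic ratio without the FYVE domain. Full-length Pib2 should outline the vacuole, often with adjacent puncta, giving a ratio well above one. The variant should be much more diffuse, with a ratio closer to one. Some residual rim or puncta would be reasonable, because Pib2 also contacts TORC1.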